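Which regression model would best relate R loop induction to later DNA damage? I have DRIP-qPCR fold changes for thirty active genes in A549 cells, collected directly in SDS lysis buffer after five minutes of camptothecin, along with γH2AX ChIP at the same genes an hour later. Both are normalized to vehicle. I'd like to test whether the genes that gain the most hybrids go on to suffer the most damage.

Remeasure your predictor before fitting anything. Direct SDS lysis turns trapped topoisomerase I into permanent nicks that probably destabilize neighboring R loops. Heavily affected genes may therefore show deceptively small gains, which vehicle normalization cannot fix.

Repeat both conditions, following the pulse with a PBS rinse and 15 minutes in drug-free medium at 37°C so the enzyme reseals before lysis. Regress γH2AX on those log fold changes. That timing is only a starting point with limited support, so run immediate harvests alongside and check that recovery reveals larger gains.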